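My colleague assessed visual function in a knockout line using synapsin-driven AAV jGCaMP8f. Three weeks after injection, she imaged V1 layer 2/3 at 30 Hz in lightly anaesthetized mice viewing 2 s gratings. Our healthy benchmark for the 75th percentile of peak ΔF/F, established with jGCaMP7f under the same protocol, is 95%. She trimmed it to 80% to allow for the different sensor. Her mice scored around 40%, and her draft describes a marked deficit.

Multiply the old benchmark by about 0.4 before judging these animals. That gives roughly 38%, so her scores are about what healthy mice should produce.

A small allowance would suit jGCaMP8m, at about 0.85 times jGCaMP7f, but falls far short for jGCaMP8f. Although jGCaMP8f responds more strongly to one spike, its brief peaks escape 30 Hz sampling and probably sum less during sustained firing.

She should withdraw the claim for now. The conversion is approximate, so any deficit must be shown against healthy jGCaMP8f littermates recorded with the same gratings and frame rate.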